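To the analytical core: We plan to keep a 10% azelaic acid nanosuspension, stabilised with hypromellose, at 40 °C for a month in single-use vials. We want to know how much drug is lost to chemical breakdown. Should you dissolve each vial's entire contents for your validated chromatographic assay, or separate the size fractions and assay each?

Reply: Your first option merges fractions, which can hide a change confined to one. In reaction-time tasks, for instance, averaging a whole block probably obscures the brief disruption caused by a new sequence. Your suspension may well grow needles that neither an assay nor a mean particle size would reveal, so a claim of physical stability would require microscopy.

But you are asking how much intact drug remains. A molecule that moves from a nanoparticle into a needle is still intact, and dissolving the entire vial counts it either way. We will therefore run whole vials, initially and after storage, and report the percentage of drug remaining.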